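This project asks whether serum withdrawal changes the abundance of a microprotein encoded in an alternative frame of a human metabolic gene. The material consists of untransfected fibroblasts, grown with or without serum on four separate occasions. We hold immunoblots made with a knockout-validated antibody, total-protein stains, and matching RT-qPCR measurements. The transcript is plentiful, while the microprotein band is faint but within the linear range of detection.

We will analyze these data as a standard paired comparison. Plentiful RNA with little protein would raise concern about construct design if the ORF had been cloned with only its Kozak context, because losing native upstream sequence can cause ribosomes to miss an internal start. Our cells are untransfected and express the gene from its own locus. Cloning has removed nothing, so no leader reconstruction is planned.

For each lane, we will subtract local background and divide the band intensity by the total-protein signal. For each occasion, we will calculate the log2 ratio of the serum-deprived value to its matched control. We will report the mean ratio with a 95% confidence interval based on the t distribution, converted back to a fold change. Repeat blots of a lysate will be averaged beforehand.

Transcript levels will be normalized to reference genes that are stable during serum withdrawal and summarized in the same way. A protein change without a corresponding RNA change will be reported as consistent with altered translation or turnover.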